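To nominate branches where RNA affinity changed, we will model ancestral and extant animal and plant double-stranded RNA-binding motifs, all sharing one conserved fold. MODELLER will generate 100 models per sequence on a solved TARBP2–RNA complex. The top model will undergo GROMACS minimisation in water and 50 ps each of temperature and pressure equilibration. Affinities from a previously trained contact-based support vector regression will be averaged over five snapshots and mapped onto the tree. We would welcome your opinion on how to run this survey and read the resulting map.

Each affinity begins as a sequence, and ancestral reconstruction leaves alternative residues behind when it selects the most probable one. This matters little at most surface positions, but one uncertain RNA-contacting lysine or histidine could create an apparent shift. Candidate branches should therefore be rescored with plausible alternative ancestors.

The sequence next acquires TARBP2's backbone and RNA pose. Minimisation and 100 ps of equilibration relieve clashes but largely preserve that geometry, so an animal template could conceivably favour animal motifs. To change the map, however, the bias would have to differ between neighbouring nodes by as much as their substitutions do. These motifs share a compact fold and recognise A-form RNA through conserved regions, while ancestors and their immediate descendants inherit much the same modelling error. A plant template would probably move individual scores somewhat while preserving the major highs and lows. Insertions or deletions in the RNA-binding loop are the likely local exceptions.

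Finally, the coordinates become contact features and then one number. Side-chain gains and losses survive this conversion, while linker effects, cooperation between motifs and slow rearrangements are discarded. The five closely spaced snapshots all descend from one model, so their agreement understates uncertainty. Small score differences may consequently reflect rotamer choice, although large shifts involving several contacts should be more robust.

The survey is reasonable as planned for nominating branches. Keep the same RNA in every model, use identical preparation settings, and inspect alignments at the binding surfaces. Rank branches by the ancestor-to-descendant change, judged against the regression's validation error and the spread among several good models. Favour shifts that persist in descendants and trace to confidently reconstructed interface substitutions. The map should be read as predicted relative affinity of isolated motifs for this duplex, with the strongest ancestor-descendant pairs taken forward to binding measurements.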